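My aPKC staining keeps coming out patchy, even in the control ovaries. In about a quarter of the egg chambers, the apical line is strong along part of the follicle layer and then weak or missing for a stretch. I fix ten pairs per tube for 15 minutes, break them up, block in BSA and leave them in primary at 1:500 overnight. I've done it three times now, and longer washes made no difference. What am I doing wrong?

My best bet is that the antibody isn't reaching the follicle cells evenly, because you break the ovaries up only after fixing. Ovarioles fixed in a tight bundle stay stuck together inside their muscle sheath, and those in the middle see less fixative too. Longer washes won't help with either. Gently comb the ovarioles apart with needles before fixing, use about five pairs per tube, and keep them rocking throughout. Permeabilise in PBS with 0.3% Triton for 30 minutes, and keep detergent in the block and antibodies.

Next I'd suspect the fix itself. Use fresh 4% methanol-free formaldehyde, at least 500 µl for 20 minutes, and get the ovaries into it within ten minutes of starting to dissect. The primary could also be marginal, so try 1:250 in about 300 µl for two nights at 4°C. Finally, damage before fixation can remove aPKC from stretches of epithelium that still look healthy. Hold each ovary by the mature eggs at its posterior end, and pipette only after fixing, with 1000 µl tips.

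Before repeating anything, take z-stacks through a few patchy chambers on your existing slides. The apical surface is curved, and the line fades wherever you cut it obliquely. If it returns in another plane, your staining is fine. Gaps under sheath or where chambers touch suggest poor access, while signal that fades with depth, along with DAPI, points to the optics. Check the stages too, since the anterior cells flatten from stage 9 and normally lose their obvious apical line.

Next time, split your controls between the old method and combing before fixation, and add phalloidin to both. Disrupted actin and displaced nuclei in the gaps suggest damage or poor fixation. Normal apical actin without aPKC fits an antibody problem, since phalloidin penetrates much more easily, but doesn't exclude damage. Suspect damage if combing makes things worse, or if controls carrying ubiquitous nuclear GFP lose it in the same gaps.

If it's still patchy and damage seems unlikely, gently pull individual ovarioles out of their sheaths before fixing and try a fresh antibody aliquot. Until the controls are even, don't score missing aPKC as a phenotype.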